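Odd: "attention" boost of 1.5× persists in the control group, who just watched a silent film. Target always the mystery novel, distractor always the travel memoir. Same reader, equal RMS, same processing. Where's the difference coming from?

It's most likely coming from the recordings, because story and attention are completely confounded. Equal RMS and the same reader don't guarantee equal responses, and two stories can differ this much with nobody attending.

1. The acoustics probably differ. Sharper onsets, more pauses, a different pitch or brighter mastering can all change the response, and a story with more silence is louder during speech at equal overall RMS. Compare active speech levels, spectra and pause distributions, then match them or use an auditory nerve model regressor. If these are brainstem responses, cortical responses to long pauses can also shift the baseline under wave V. If the traces separate well before zero lag, zero the EEG during either story's long pauses and refit.

2. Presentation may differ. If each story has a fixed ear or channel, swap them and check the levels in a coupler.

3. The analysis may scale them differently. Normalizing each regressor separately, or applying the same ridge penalty to different spectra, can change amplitudes. Use common scaling and fit both streams jointly.

The quickest check is to convolve both regressors with one identical kernel, sum them, add noise and run your pipeline. Recovering 1.5× implicates the analysis. Otherwise, play each story alone through the same earphone to a few passive listeners. A surviving difference points to the recordings.

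Controls could be eavesdropping on the mystery, so ask a few plot questions. For existing data, your attention estimate is the task group's ratio relative to the controls', which currently suggests little effect. Next time, have everyone attend to each story in turn, counterbalancing the order, and compare the same audio attended versus ignored.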